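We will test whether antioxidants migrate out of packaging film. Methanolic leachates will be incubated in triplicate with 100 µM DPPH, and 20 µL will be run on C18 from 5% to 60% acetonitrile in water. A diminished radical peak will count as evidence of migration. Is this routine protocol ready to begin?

Your indicator is highly reactive, yet it must survive a further process before being counted. Processing can turn such molecules into relatives, whose appearance is then blamed on the treatment. Restoring metals to the enzyme SOD1, for example, can also oxidize its cysteines, possibly explaining protection attributed to the metals. Here chromatography is the extra treatment, and radical lost there could be blamed on the film.

Please revise before starting. Water-rich gradients convert DPPH to DPPH-H, and even 1 mM can leave no radical peak. Inject DPPH alone at 0.5–3 mM with your gradient and volume, and plot the ratio of radical at 517 nm to DPPH-H at 330 nm. Work above the point where it levels off. That is about 2 mM in one system, so budget for 2.5 mM and more concentrated leachates.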